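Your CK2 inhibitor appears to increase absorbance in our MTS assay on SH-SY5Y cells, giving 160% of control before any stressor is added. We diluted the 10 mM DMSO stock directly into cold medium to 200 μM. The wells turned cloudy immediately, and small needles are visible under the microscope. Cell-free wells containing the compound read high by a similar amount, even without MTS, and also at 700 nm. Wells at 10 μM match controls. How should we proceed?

The compound has precipitated at 200 μM, and the crystals are scattering light. The needles and the cell-free signal at 700 nm confirm this, so the 160% does not indicate increased viability. Please exclude those wells. Background subtraction won't rescue them, because the dissolved concentration is unknown and crystals can harm cells.

For the repeat, check that the DMSO stock is clear, warming it to 37 °C and sonicating briefly if needed. Make serial dilutions in DMSO, then add each to complete medium at 37 °C with immediate mixing, since cold medium encourages precipitation. I would start with 0.1, 0.3, 1, 3 and 10 μM, each diluted 1:1,000, with a matching 0.1% DMSO control. Your 200 μM wells contained 2% DMSO, which can itself affect SH-SY5Y cells.

If you need higher concentrations, first test 10, 20, 30 and 50 μM in cell-free medium for the full treatment time, as crystals can form slowly. Use only concentrations that remain free of crystals under the microscope and match the medium blank at 700 nm. Keep DMSO equal across wells and no higher than 0.5%, and repeat this check if your stressor requires low-serum medium, where solubility may be lower.

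Read MTS at 490 nm with a 700 nm reference, and include cell-free wells containing compound and MTS at each dose to detect direct reduction of the reagent. If interference persists at soluble doses, replace the medium before adding MTS or use a luminescent ATP assay.

Your 10 μM result suggests that this dose is tolerated, making it a reasonable starting point for the stressor experiment. To confirm that it inhibits CK2, blot for phospho-Akt Ser129 or use a phospho-CK2 substrate antibody. If no soluble dose reduces the signal, switch to another CK2 inhibitor rather than pushing the concentration higher.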